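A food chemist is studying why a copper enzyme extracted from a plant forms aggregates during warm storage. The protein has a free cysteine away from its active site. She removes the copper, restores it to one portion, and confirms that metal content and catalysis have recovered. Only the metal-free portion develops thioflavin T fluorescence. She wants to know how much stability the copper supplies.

Her observed difference combines two contributions: the effect of occupying the metal site, and the effect of anything else that happened during loading. Copper catalyzes thiol oxidation, sometimes irreversibly, so the second cannot be assumed to be zero. Metal analysis counts metal atoms and catalysis reports on the active site, so both can miss an altered cysteine elsewhere.

Separating the contributions therefore takes three further observations.

The cysteine must be examined directly. She should label denatured samples with maleimide-PEG and compare their SDS-PAGE shifts with those of enzyme that was never stripped. Less shifting means fewer thiols.

Copper must be present without the loading treatment. The never-stripped enzyme supplies this, so she should measure its occupancy, find conditions where it aggregates, and test the restored portion there.

The treatment must also be present without copper. Stripping the restored portion supplies that case.

If thiols remain and aggregation returns, binding accounts for the protection. Otherwise, she should compare never-stripped with metal-free enzyme. Evidence linking oxidation to blocked aggregation comes from SOD1 and is correlational, so her own controls must decide.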